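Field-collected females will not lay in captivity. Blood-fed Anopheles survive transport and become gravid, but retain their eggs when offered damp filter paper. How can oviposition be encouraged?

Try forced oviposition, since close confinement often makes wild Anopheles lay. Hold females on 10% sugar until fully gravid, usually three to four days after feeding, then place each in a 1.5 ml microcentrifuge tube with a roughly 1 cm square of moist filter paper and air holes in the lid. Leave no free water to trap her. Keep the tubes dark and undisturbed at 25 to 27°C and about 80% humidity, checking each morning. Give non-layers sugar before trying again.

If that fails, the substrate may be wrong for your species. Offer dark cups lined with filter paper and holding 1 cm of breeding-site water or rainwater, with a natural dusk. Splitting a batch between tubes and cups will show which works within three nights.

Dissect a few persistent non-layers. An empty spermatheca means the female never mated, so collect more, preferably resting gravid ones. Undeveloped ovaries call for a second blood meal, which young wild females often need.

As a last resort, lightly anaesthetise a gravid female, remove one wing and float her on water. This often triggers laying, though you will get only that batch.

Keep eggs moist and rinse them into rearing water promptly. Preserve each mother under the same code as her eggs so you can confirm species before pooling families.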